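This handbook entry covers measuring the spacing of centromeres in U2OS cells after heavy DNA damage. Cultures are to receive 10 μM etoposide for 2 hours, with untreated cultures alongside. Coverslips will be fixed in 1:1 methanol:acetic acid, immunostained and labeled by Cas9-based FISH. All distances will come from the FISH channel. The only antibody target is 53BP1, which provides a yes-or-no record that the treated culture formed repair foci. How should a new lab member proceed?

Use the ordinary order, with the acid fixative first. That order causes trouble when you need γH2AX or accurate focus measurements. In U2OS cells it removes most γH2AX foci and leaves 53BP1 foci fewer and fainter, so such work calls for methanol fixation and completed staining ahead of the acid. Here you only have to see that 53BP1 foci formed after heavy damage, and they remain visible.

1. Handle treated and untreated coverslips together, so that differences in processing cannot pass for an effect of the drug.

2. Fix in freshly mixed, ice-cold 1:1 methanol:glacial acetic acid for 20 minutes at −20°C. This prepares the nuclei for FISH.

3. Rinse three times in PBS to clear the fixative, then block in 1% BSA for 1 hour at 37°C to limit background.

4. Incubate with the 53BP1 antibody overnight at 4°C. Wash, add the fluorescent secondary for 1 hour at room temperature, and wash again to remove unbound antibody.

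5. Label the centromeres by FISH. Set detection thresholds on these finished coverslips, since they show the signal you will actually image.

6. Look for foci in the treated culture, using the untreated one as a reference. Experience with this fixative is not the same in every lab, so when you first use an antibody, view a methanol-only coverslip alongside to confirm that both give the same yes or no.

7. Record only whether foci formed. Their number and brightness will be understated, and their presence says nothing about how well a histone would stain.

8. Measure the distances between FISH spots, which do not depend on the brightness of 53BP1.

A dimmer stain still answers the question being asked of it, so keep the planned fixation and go on to the spacing analysis.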